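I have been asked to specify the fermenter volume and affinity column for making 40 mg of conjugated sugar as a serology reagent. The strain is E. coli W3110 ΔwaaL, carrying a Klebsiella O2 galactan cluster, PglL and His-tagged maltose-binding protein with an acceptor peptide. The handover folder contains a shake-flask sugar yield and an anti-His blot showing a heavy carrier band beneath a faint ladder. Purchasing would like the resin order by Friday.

I need to settle the host before I size anything, and that starts with measuring conversion. On an unsaturated anti-His blot I will calculate G/(G+U), where G is the whole ladder and U is the unmodified band, both corrected for background. The ladder must react with O2 serum and disappear without PglL.

Simply scaling the flask yield could mean buying resin mostly to capture bare carrier. This strain makes no O-antigen of its own because wbbL is disrupted, but the neighbouring genes remain, and deleting waaL leaves them untouched. With PglL and O2 galactan, removing them can turn mostly bare carrier into mostly conjugate and give roughly ten times the sugar. That would change the whole order. Other systems convert well with the genes present, so I cannot borrow a figure.

After that measurement, my sequence is as follows.

1. I will verify which native O-antigen genes our stock retains, and confirm galactan synthesis by immunostaining a ligase-positive host. Staining will not tell me whether transfer is efficient.
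2. If conversion is low, I will remove the five genes from wbbH through wbbL by Lambda Red recombination and excise the marker. I must keep wecA and the precursor genes, and check that our pathway borrows none of the deleted enzymes.
3. I will give both hosts identical plasmids, induce with 1 mM IPTG at an OD600 of 0.6-0.8, and harvest after 10-12 hours at 30 °C.
4. I will compare conversion and purified conjugate sugar per litre, since lower carrier expression alone can raise the fraction.
5. If conversion stays poor, I will examine glycan supply and expression balance.

Neither the responsible gene nor the mechanism is known, so only our pilot can establish the gain. Culture volume will be 40 mg divided by the final host's purified sugar yield per litre, and resin volume will follow from its total tagged protein. The order should wait for those numbers.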